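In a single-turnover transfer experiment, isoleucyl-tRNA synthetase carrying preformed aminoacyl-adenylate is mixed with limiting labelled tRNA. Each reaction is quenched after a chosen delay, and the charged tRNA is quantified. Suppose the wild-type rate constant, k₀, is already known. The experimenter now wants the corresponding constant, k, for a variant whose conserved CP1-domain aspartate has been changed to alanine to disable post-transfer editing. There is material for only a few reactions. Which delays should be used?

Plan for a slower mutant, and locate its rate with a pilot before choosing the delays. Start from k₀/3 for a eukaryote-like bacterial enzyme, and allow for k₀ down to k₀/5 otherwise. The distance between the editing and synthetic sites suggests that k should equal k₀, but this substitution can slow synthesis nonetheless.

The pilot follows from how product accumulates.

1. With excess enzyme-bound adenylate and fast binding, each tRNA is charged once in a first-order process. The signal is y = y₀ + A(1 − exp(−kt)), where y₀ is background and A is amplitude.

2. At short times, y − y₀ is approximately Akt. A series that ends too early therefore cannot distinguish slow transfer from a small amplitude.

3. To determine A, take an endpoint at forty wild-type half-lives, each lasting 0.693/k₀. Even a fivefold slower mutant has then passed eight of its own half-lives and is over 99% complete.

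4. Take one pilot point at t equal to three wild-type half-lives. Subtract background from both signals and divide pilot by endpoint. The amplitude cancels, leaving f = 1 − exp(−kt).

5. For a mutant that is s times slower, f = 1 − 2^(−3/s). Unchanged transfer gives about 0.88, whereas threefold slowing gives 0.5.

6. Rearranging gives k = −ln(1 − f)/t. Place the remaining delays at 0.25, 0.5, 1, 2 and 4 times 0.693/k, spanning roughly 16% to 94% completion.

7. Fit the full exponential and confirm the plateau. Double the enzyme concentration to test the assumption of fast binding, under which k should stay the same.

The starting factor rests on thin evidence, and the mechanism is unknown. Orthologues differ, so unchanged transfer in the *E. coli* mutant offers no assurance for another enzyme. Use the factor only to plan for this particular substitution, and report the rate you fit.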